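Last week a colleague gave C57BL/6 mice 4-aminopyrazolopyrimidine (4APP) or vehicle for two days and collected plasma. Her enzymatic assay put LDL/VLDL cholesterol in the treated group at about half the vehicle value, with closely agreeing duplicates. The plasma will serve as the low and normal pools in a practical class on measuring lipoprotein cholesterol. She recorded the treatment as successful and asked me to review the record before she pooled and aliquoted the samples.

A cholesterol reading after 4APP can mislead when the aim is to remove oxidized LDL. The mouse goes on oxidizing whatever LDL is left, so a smaller pool of more heavily oxidized particles can supply about as much oxidized LDL as before. Anyone testing a biological effect of that material has to measure it per volume of plasma.

These pools, however, are for a class on measuring lipoprotein cholesterol. The quantity she needed to lower is the one she assayed, and nothing in the exercise depends on how oxidized the particles are. Cholesterol is therefore the right check, and I agree that the treatment succeeded. Oxidation assays would use up plasma without changing the decision.

She should go ahead as planned. After the usual look at her blanks and standard curve, she can pool each group, mix gently, and assay the finished pools to assign their target values. She should then freeze labeled, single-use aliquots so that every student starts with the same material.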